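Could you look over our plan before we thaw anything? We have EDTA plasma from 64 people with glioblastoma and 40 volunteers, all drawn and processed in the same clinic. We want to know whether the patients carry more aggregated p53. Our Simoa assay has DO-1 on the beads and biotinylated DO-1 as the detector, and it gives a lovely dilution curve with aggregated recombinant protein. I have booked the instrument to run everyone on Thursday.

Use Thursday to choose your detector. DO-1 on both sides excludes monomers, but normal p53 forms dimers and tetramers, which also repeat the epitope. These are probably why healthy plasma reads high with that pair, leaving little difference between groups.

1. Keep your beads and add a second candidate detector, biotinylated PAb240, whose epitope is exposed only by unfolding.
2. Test both detectors on at least ten patients and ten volunteers. Bath-sonicate 20 µL plasma in ice water for five minutes, add 80 µL diluent and capture for 30 minutes at 30°C.
3. Apply 0.3 µg/mL detector, then 150 pM streptavidin-β-galactosidase, for ten minutes each, washing after every step.
4. Take forward whichever pair separates the groups and leaves volunteers near the blank.

Expect PAb240 to give several times less signal but much better separation. Your recombinant curve would favour DO-1, so treat that material only as a positive control.

Because PAb240 can also bind unfolded monomers, confirm aggregates by pull-down and super-resolution imaging. Any cutoff will need validation in an independent cohort.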